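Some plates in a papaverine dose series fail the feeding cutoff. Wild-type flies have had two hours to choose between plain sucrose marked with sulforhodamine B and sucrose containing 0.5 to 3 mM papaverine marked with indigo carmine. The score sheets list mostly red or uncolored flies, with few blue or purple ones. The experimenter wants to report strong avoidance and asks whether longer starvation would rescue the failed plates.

The dye pairing may be responsible. Indigo carmine becomes harder to see over time in food containing papaverine, so blue flies can be scored as uncolored and purple flies as red. These counts could reflect fading, real avoidance or both. Regard the avoidance as a likely overestimate and the participation as a lower bound.

Before changing starvation, repeat the series with 0.5 mg/mL sulforhodamine B in every papaverine food and 0.25 mg/mL indigo carmine in the plain sucrose. Vary the food positions, but do not exchange the dyes. Assess dye bias on additional plates offering plain sucrose in both colors. Compute preference as (red − blue)/(red + blue + purple), and keep plates where at least half of all flies show color.

Do not relabel the old uncolored flies, since mixed feeders may also be hidden among the red ones. No correction factor exists, because the effect has only been noted qualitatively. To look for it yourself, hold blue food with and without 3 mM papaverine through your normal storage and feeding period, comparing colors before and after.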